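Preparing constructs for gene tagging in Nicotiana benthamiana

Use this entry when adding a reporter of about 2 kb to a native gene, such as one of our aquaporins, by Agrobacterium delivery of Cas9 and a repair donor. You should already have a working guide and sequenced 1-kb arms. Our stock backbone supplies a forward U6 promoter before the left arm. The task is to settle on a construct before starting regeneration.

1. Make the stock donor, a promoterless copy, and a copy with U6 beyond the right arm, pointing back through the insert. Placement can decide between no benefit and a severalfold gain.
2. Put guide sites around each complete module so that Cas9 frees it from the T-DNA.
3. Infiltrate with identical nuclease and guides, using an in-frame reporter with an intron to exclude bacterial expression. Divide day-two activities by the promoterless value in at least three independent experiments, because leaves vary.
4. See both placements before abandoning U6. Opening the duplex may need only a partial transcript, and promoterless donors may give no stable lines.
5. Take the winner forward, or use the right-end design if screening is impossible. That default has limited support and an unproven mechanism, so screen whenever you can.
6. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of an event at frequency p, or about 100 at 3%.
7. Sequence both junctions from outside the arms to exclude random integration, then verify full-length insertion and segregation.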